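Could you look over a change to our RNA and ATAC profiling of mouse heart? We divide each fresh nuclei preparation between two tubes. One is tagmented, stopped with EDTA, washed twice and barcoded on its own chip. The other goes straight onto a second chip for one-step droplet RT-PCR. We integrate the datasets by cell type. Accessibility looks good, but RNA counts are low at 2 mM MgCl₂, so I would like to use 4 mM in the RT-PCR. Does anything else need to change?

Try 4 mM against 2 mM and choose on RNA performance. Nothing else needs adding.

Extra magnesium becomes a concern when tagmented nuclei themselves enter the RT-PCR droplet. There, leftover Tn5 apparently resumes cutting and free adapters prime unwanted products, lowering the ATAC fraction of reads in peaks. That design calls for decoy DNA and an adapter-blocking oligonucleotide. You divide the sample before tagmentation, so your RNA nuclei never meet Tn5 or its adapters, and your ATAC nuclei never meet the mix you are changing. An ordinary titration is right.

1. Prepare one batch of nuclei, keep it cold with RNase inhibitor, and divide the RNA portion into equal aliquots.
2. Make two master mixes giving 2 and 4 mM MgCl₂ in the final droplet. Account for magnesium in the enzyme buffer and for dilution by the other aqueous streams.
3. Hold everything else constant, especially nucleotides, because they bind magnesium.
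4. Load the same number of nuclei for each mix, and use your existing reverse transcription and cycling program.
5. Inspect the cDNA size profiles. Higher magnesium can favor primer dimers and other nonspecific products in any PCR.
6. Sequence the libraries together and downsample to equal reads per nucleus. Compare UMIs, detected genes and mapping rates within cell types, so that a shift in composition does not pass for better sensitivity.
7. Adopt 4 mM if recovery improves without a loss of library quality, and confirm the choice on a second preparation.

Process the ATAC tube exactly as you do now, with its routine quality checks. Once you have chosen the RNA condition, keep it fixed across all the hearts you intend to compare.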